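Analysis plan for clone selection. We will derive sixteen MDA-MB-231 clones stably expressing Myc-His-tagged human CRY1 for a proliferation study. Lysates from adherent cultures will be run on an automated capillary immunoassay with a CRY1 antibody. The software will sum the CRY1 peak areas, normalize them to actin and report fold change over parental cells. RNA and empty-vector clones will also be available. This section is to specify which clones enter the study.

The summed area merges tagged and endogenous CRY1. In this host, that total can sit below the parental value even with over tenfold more CRY1 mRNA and repressed targets, so fold change alone will exclude no clone. We will integrate the slower, tagged peak separately and provisionally retain every clone showing it. We will then measure mRNA of the direct target DBP in several independent tagged and empty-vector clones grown alike. If DBP falls reproducibly without extra protein, the tagged clones with the most consistent repression will enter the study.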